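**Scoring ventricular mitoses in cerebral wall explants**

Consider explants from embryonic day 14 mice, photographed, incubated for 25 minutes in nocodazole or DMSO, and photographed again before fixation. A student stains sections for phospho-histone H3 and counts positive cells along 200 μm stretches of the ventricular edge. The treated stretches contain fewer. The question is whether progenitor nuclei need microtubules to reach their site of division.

Fixed stretches conceal a change in geometry. Nocodazole can thin the wall and lengthen its apical edge roughly 1.2–1.3-fold, which alone dilutes mitoses by about 20%. Reports vary between laboratories, so check your own explants by tracing that edge between identical landmarks in both photographs. Divide the after/before length ratio under nocodazole by the ratio under DMSO, and **multiply the treated density by this factor**. Only a difference that survives this step should be considered as evidence about nuclear migration or mitosis.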